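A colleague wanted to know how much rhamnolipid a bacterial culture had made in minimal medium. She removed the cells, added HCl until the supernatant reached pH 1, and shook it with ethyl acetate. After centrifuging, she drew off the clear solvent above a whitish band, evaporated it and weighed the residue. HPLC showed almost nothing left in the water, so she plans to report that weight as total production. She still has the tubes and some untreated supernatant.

The weight probably understates production. That band is an interphase, thought to be protein and peptide that traps rhamnolipid. Water can lose over 98% of its product while the solvent gains only half, or less. Extracting the same water again will not help.

She should repeat the work at pH 3.0, since both stronger and weaker acidification can enlarge the band. Any overshoot needs correcting with NaOH first. She should then add one volume of ethyl acetate per five of supernatant, shake for 30 minutes at room temperature and about 250 rpm, centrifuge, and measure both liquid volumes.

Her check also needs to include the solvent. HPLC concentration times measured volume gives the mass in the starting sample (S), final water (A) and organic layer (O). Recovery is O/S, and (S − A − O)/S estimates the trapped share. She should keep the band until the product is accounted for.

Support for pH 3 comes from just one culture system. If the band persists, she should try pH 2, 3, 4 and 5 in triplicate and choose the highest recovery with the cleanest boundary.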